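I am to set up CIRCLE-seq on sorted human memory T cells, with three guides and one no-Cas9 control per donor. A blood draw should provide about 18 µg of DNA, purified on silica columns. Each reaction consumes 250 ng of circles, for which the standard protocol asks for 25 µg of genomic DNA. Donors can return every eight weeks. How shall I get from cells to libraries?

Before multiplying anything, I notice that I would be treating someone else's recovery as a constant. An overall recovery is the product of all the stepwise ones, so a single poor step can dictate the whole sample budget. If that step has a substitute, the budget is negotiable.

Four reactions at the standard rate come to 100 µg, or six draws per donor. But that rate belongs to sonicated DNA, and all I need from sonication is pieces of the right length. It may also spoil their ends, which would count twice because each piece needs two adapters. That mechanism is conjecture. Still, I could spend most of a year collecting blood to feed an avoidable loss.

The practical point is that CIRCLE-seq yield can rise severalfold when enzymes do the fragmenting, to the extent that 3.5–4 µg supplies one reaction. Support for this is slight, and I can't assume it for these cells, so I'll test it before booking return visits.

I'll elute in Tris without EDTA, to keep the enzymes active. Using DNA from the leftover sort fraction, I'll choose a KAPA HyperPlus digestion time that gives 300 bp, make circles from 4 µg and quantify them after Plasmid-Safe treatment. I need 1,000 ng from 18 µg, so donors get recalled only if recovery falls below about 5.6%.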